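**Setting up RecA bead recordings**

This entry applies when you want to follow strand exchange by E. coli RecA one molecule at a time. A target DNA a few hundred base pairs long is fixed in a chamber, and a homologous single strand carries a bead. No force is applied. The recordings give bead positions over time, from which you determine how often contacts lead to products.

1. Leave 35–40 nucleotides unpaired at both ends of the 5′-anchored strand, which must be fully complementary to the invader. This matters most, because ordinary blunt targets scarcely react here at pH 7.5.
2. Amplify each strand separately, using nested primers for the shorter outgoing strand. Phosphorylate each unwanted strand's primer, then digest with lambda exonuclease, which prefers 5′-phosphorylated strands.
3. Gel-purify, anneal the target and gel-purify again, since uncovered anchors can mimic exchange.
4. Put beads on the invader's 5′ end. Preincubate at pH 7.5 with 2 µM RecA, 2 mM ATP and ATP regeneration so that filaments arrive assembled.
5. Divide wash-resistant tethers by encounters outlasting diffusion (200 ms for 200 nm beads), expecting 10–20%. Accept only those matching full-duplex motion, since about a third will not.
6. Measure background without RecA, and verify displacement through release of outgoing-strand beads. Pilot each construct, because support is limited to targets of roughly 230–430 nucleotides.
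7. For initiation within intact duplex, use blunt targets at pH 6.5 and triple the encounters, because tails may allow initiation by annealing.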